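A volunteer who studied a photograph of a harbour sees a slightly different harbour and calls it "new". The experimenter scores a change detected. But someone who never recalled the first picture says "new" too, so forgettable pictures earn undeserved credit. Any score fed by a second trait flatters whichever group has more of it.

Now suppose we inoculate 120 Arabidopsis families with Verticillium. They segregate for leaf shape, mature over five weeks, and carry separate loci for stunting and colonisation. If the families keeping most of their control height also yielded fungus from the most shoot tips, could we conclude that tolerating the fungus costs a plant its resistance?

Our groups differ in something besides the property we are judging, and that difference can enter the scores. Height retained is our "new" response, and rapid development is our forgetting. Here, though, the extra trait touches both measurements. In this system, slow families tend to be more stunted and less colonised, so we could announce a trade-off that probably owes much to timing.

Separate loci do not make traits independent. Record days to maturity in mock-inoculated plants, and correlate that with relative height and with colonisation, scored at first fruit maturity. Multiply the two coefficients. If each is about −0.55, development alone predicts +0.3, with the healthiest-looking families tending to carry the most fungus. Before discussing a trade-off, calculate the partial correlation with maturity held constant, and bootstrap families to see whether its interval excludes zero.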